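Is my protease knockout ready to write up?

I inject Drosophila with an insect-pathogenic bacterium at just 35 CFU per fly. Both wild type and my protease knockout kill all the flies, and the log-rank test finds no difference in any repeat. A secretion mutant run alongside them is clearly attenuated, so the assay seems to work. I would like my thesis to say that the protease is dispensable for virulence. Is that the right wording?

Your data support "no difference was detected at 35 CFU." To go further, you need a dose just below the one that kills every fly.

Whether a dose is low depends on what it does. Yours is fully lethal, and a slightly weakened knockout may overrun the fly just as wild type does. The same knockout could kill later and less often with a third as many cells. Your secretion mutant does not exclude this, since a saturated assay can still pick up a crippled strain.

Make threefold dilutions of wild type and find where 5–10% of flies survive. Run all strains there and threefold higher. Reasonable starting guesses are 10 and 30 CFU, although the evidence for those numbers is narrow and your own titration should decide. Use more than 50 flies per group, follow them for about four days, and verify equal doses by plating.

Then redo the log-rank test against concurrent wild type within each dose, giving both death times and final survival. Confirm with independent cultures. Whatever you find applies to injection, so oral infection remains a separate question.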